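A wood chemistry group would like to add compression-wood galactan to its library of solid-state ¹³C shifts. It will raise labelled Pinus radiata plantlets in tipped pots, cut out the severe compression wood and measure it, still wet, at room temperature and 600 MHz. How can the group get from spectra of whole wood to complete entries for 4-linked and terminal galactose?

Most spectroscopists would begin with INADEQUATE and follow the bonds from carbon to carbon. In this wood, that yields only about two carbons per residue, with direct or cross polarisation (CP). A route to all six follows from what a spin-diffusion slice contains.

In CP proton-driven spin diffusion, magnetisation is tagged with one carbon's frequency and then passes to nearby carbons. With short mixing, it stays largely within the residue. A slice at galactose C4 therefore carries that residue's other shifts, along with signals from anything overlapping C4:

compression slice = galactose pattern + other wall signals.

Removing the second term requires a similar wall with less galactan, which makes labelled opposite wood the essential second sample. We assume, as an approximation, that its other wall signals match after scaling by a factor k. It follows that

compression slice − k × opposite slice ≈ excess galactose pattern.

Intensities and line shapes depend on the settings, so these must be the same for both tissues. Spin at 12 kHz, use a 1 ms ramped contact, acquire for about 7 ms indirectly, mix for 30 ms and wait 2 s between scans. Apply 50 Hz exponential broadening to the direct dimension and a squared sine bell to the indirect one.

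Perform the subtraction at 78.5 ppm for 4-linked residues and again at 69.5 ppm for terminal residues. Both tissues contain cellulose, so matching its C4 at 89 ppm provides the first k.

Because the backgrounds are not exactly proportional, a single k can leave misleading peaks. Vary it, and accept only a complete galactose pattern at fixed positions. The backbone should give broad lines near 105 ppm (C1), 72–75 ppm (C2, C3 and C5) and 62 ppm (C6).

Finally, the remainder is weighted towards rigid material, reduced by opposite wood's own galactan and affected by other polymer differences. The group should enter its positions in the library and leave amounts out.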